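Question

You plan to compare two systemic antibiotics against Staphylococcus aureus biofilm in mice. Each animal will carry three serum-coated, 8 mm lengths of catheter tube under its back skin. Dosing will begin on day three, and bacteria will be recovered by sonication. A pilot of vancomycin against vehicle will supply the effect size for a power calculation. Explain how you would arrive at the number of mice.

Model answer

The calculation assumes that the pilot measures susceptibility, yet some of the targets lie within an enclosure. When entry is slow or obstructed, a responsive target appears unresponsive. Gently isolated plant leaf hairs, for example, stay pale in a brief pectin stain although they contain pectin, probably because undamaged cells admit dye slowly.

Here the enclosure is a tube with no flow, which becomes blocked by host tissue and immune cells. These probably keep antibiotic from the biofilm inside, while sonication still releases that biofilm for counting. Treated counts move toward control counts, and the effect can vanish altogether. The calculation would then demand too many mice, or suggest abandoning an active drug. Replication cannot remove this bias.

I would therefore change the implants before estimating anything. I would split every piece lengthwise before inoculation and place it with the opened lumen down, directly against the tissue, in both groups. I would average log10 colony counts within each mouse and subtract the treated mean from the control mean. Because responses vary between experiments, I would repeat the pilot, then use its between-mouse variation and the smallest worthwhile difference to size a main study with the same opened, downward-facing pieces.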